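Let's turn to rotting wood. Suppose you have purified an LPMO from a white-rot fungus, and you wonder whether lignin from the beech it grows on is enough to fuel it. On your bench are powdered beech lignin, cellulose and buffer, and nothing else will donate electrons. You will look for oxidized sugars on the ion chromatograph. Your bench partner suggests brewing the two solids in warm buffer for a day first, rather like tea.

It's an appealing idea, because leached phenolics probably ferry the electrons. But that brew can give you less product, even if you keep every drop. Pour off the liquid and wash the lignin, and you should expect mere traces. So keep your powder dry until the enzyme is ready, then put everything in together. The evidence is slim and labs get differing answers, so try both ways in replicate, with equal time after adding enzyme. Allow brewing only if its blank-corrected signal roughly matches or beats the fresh mixture's.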